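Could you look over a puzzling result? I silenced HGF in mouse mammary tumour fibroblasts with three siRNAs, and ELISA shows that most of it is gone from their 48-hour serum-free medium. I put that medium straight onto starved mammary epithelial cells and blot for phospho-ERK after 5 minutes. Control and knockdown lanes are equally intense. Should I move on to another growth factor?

Titrate the medium before you abandon HGF. It may be so potent that leftover HGF and other growth factors still drive ERK to its ceiling. If response = C/(C + EC50), with C the ligand concentration, removing 90% of a ligand present at 100 times its EC50 costs less than a tenth of the signal.

Test control medium neat and at 1:5, 1:20, 1:50 and 1:100 in serum-free medium, going further if the signal holds. Choose a dilution just below the plateau and well above baseline, and fix it before running independent replicates. Dilute control and all three knockdown media identically, warm them, replace the starvation medium completely, and lyse at 5 minutes.

If a gap opens, add recombinant HGF back to its concentration in the diluted control and look for rescue. Compare with a neutralising antibody and a MET inhibitor. Expect only partial loss, since ERK has many inputs. Report the neat result too, because a contribution after dilution does not prove that HGF is necessary at full strength.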